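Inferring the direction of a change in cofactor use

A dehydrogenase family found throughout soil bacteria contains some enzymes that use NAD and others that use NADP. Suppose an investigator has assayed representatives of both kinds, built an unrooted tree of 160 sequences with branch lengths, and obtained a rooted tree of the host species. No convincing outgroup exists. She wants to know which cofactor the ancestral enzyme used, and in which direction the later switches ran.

Direction depends on the root, and reconciliation under heavy horizontal transfer can make a recent offshoot appear to branch first. Begin instead with minimal ancestor deviation: choose the root minimizing the root mean square of 2d(a,i)/d(i,j) − 1 across tip pairs i,j with ancestor a, where d measures path length. Then reconcile to count transfers. Prefer a parsimony reconciliation root only below roughly 0.05 transfers per tip (0.1 for almost perfect trees), pricing loss/duplication/transfer at 1/2/5, which outperforms 1/2/3. Tuning cannot overcome abundant transfer or substantial tree error. Map cofactor use once the root is settled.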